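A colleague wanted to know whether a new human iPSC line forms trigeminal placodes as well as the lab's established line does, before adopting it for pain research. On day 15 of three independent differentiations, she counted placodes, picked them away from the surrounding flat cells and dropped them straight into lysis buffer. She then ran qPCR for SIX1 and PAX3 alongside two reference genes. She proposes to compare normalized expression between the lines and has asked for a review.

A hasty verdict that picking had spoiled these samples would confuse collecting tissue with growing it in isolation. Picking causes trouble when placodes are matured without the surrounding flat cells, which appear to sustain peptidergic fate. The developing neurons then lose CGRP, and that is why cultures intended for CGRP release are replated whole.

These placodes went straight into lysis buffer. They had their neighbors until the moment of collection and had no opportunity to develop along another path. Picking also suits the question, since RNA from a whole dish would mix expression within placodes with differences in how much of the dish they occupy.

She should proceed with the usual analysis. After checking primer efficiency and reference gene stability, she can subtract the mean reference Ct from each target Ct and compare the lines, treating each differentiation as one replicate. The placode counts belong alongside those values. Her conclusion will describe placode induction at day 15, and the sampling needs no change.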